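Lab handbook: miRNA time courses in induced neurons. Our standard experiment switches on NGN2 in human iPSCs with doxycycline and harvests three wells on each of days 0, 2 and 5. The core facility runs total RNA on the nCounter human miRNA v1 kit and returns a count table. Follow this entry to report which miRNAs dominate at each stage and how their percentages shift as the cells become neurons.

Every percentage depends on a total that includes only what the panel detects. The v1 kit can miss miR-124 even when qPCR indicates that it makes up most of the miRNA in induced neurons. All other shares then come out several times too high.

1. **List the miRNAs expected at each stage, and reserve RNA from every well.** Order the miR-124 qPCR assay now, because validating only high or changing counts will never uncover a false negative.

2. **Check that list against the probe list and unfiltered counts.** Filtering hides the rows that matter. Expected species that are absent or near background get priority for qPCR.

3. **Choose at least two anchors that both platforms can quantify.** These link Cq values to counts. Candidates are miR-302a and miR-96. They may change over time, but must be well above background wherever used. Add a few others, such as miR-9 and miR-103, for comparison.

4. **Normalize counts to the positive controls and run qPCR on the same RNA.** Confirm that fold changes of detected miRNAs agree, using ΔΔCq against 5S rRNA, since disagreement would undermine the conversion.

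5. **Convert each missed target separately for every well, day and anchor.** Use target counts = anchor counts × 2^(Cq of anchor − Cq of target), since each cycle earlier means about twice the template. Average the anchors' estimates.

6. **Replace the failed reading and recompute totals, shares and ranks.** Renormalizing alone cannot restore missing signal. Mark the value as qPCR-derived in every figure. Skip substitution if the panel tracks the target or qPCR shows it is scarce.

7. **Report the spread between anchors and check the ranking with each alone.** The conversion assumes similar reverse-transcription efficiencies, near-doubling per cycle and representative anchor probes, which matching fold changes cannot establish. Exact percentages require synthetic RNA standards.

Evidence for this gap is thin, covers only v1 and leaves the cause unknown. Test your kit by running synthetic miR-124 on it.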